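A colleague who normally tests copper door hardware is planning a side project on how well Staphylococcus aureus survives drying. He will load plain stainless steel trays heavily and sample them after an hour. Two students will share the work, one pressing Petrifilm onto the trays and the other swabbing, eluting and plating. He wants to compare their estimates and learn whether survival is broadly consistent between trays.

Contact films and swabs give nearly the same estimates on stainless steel when counts are high. The large disagreement appears on copper, where films can recover hundreds of times more colonies of some bacteria, and where the ratio is too unsteady for conversion. Had he been sampling his usual door hardware, he would have needed one method per comparison and separate reporting.

These trays are plain steel, they are heavily loaded, and no conclusion about copper will be drawn from them. Comparing the students' estimates is therefore reasonable.

He should have them sample separate, equal areas at the same time after inoculation. The films must remain readable, and the swab counts need the ordinary correction for dilution and the fraction plated. He can then express both as colony-forming units per area and note how each was obtained. A large discrepancy would be a reason to look at technique or crowded films.

I would approve the plan as written and have him compare the estimates directly.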